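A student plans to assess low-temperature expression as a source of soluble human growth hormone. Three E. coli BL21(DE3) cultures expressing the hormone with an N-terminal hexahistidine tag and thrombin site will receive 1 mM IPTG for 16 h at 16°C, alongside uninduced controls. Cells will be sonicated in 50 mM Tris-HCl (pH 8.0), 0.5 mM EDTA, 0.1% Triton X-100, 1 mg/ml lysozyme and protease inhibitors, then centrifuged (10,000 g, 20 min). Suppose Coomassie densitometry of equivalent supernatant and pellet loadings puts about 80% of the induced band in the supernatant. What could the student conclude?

The obvious reading is that expression at 16°C gives mostly soluble growth hormone. Equivalent loadings make the supernatant and pellet directly comparable, the uninduced controls identify the band, and 10,000 g for 20 minutes should sediment ordinary inclusion bodies.

Could the tag be responsible for that solubility? This would be a serious possibility with a large solubilising partner such as maltose-binding protein. A hexahistidine tag and thrombin site add only about 2 kDa to a 22 kDa protein and generally do little to improve solubility. They might shift the percentage, but are unlikely to turn a largely insoluble protein into a largely soluble one. The tagged protein is also the intended product of this step, with the cleavage site allowing the tag to be removed later.

The straightforward reading holds. Under these induction and lysis conditions, about 80% of the expressed, tagged hormone is recovered in the soluble fraction, making this a good source of material for purification without first solubilising inclusion bodies.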